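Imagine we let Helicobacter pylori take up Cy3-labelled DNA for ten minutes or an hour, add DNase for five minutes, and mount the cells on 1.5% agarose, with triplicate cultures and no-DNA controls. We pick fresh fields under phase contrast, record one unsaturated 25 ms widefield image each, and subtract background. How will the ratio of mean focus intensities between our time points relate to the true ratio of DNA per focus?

A wrong ratio with clean no-DNA controls would require the light recorded per unit of DNA to differ between the time points. Any constant factor, such as labelling density or collection efficiency, cancels.

Bleaching is one candidate that those controls cannot reveal. However, fields are chosen under phase contrast and exposed only once for 25 ms, whereas Cy3 usually takes seconds or longer to fade under ordinary widefield illumination. The loss is roughly a few percent at most. It also removes about the same fraction from bright and dim foci, so even greater bleaching would barely alter their ratio.

A second candidate is a change in the label after uptake. H. pylori first draws DNA into the periplasm, where it is protected from DNase, and crowding there might quench the dye, or later processing might separate dye from DNA. Covalently labelled DNA passes poorly into the cytoplasm, however, and tends to stay in these foci. Cy3 is also largely insensitive to pH. Quenching needs dyes within a nanometre or two of each other, and at ordinary labelling densities it is mainly set by neighbours on the same molecule, which are identical at both times. A large additional loss at one hour is unlikely.

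The last candidate is missing faint foci at ten minutes, which would inflate the early mean and compress the ratio. This would matter if many foci lay near background, but a long labelled fragment typically carries tens to hundreds of dyes and should be readily detected. Saturation at the bright end is already excluded.

The background-subtracted intensity ratio should therefore approximate the true ratio of labelled DNA per focus, with no bleaching correction needed. For example, three times as much DNA per focus at one hour should give about three times the integrated intensity.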